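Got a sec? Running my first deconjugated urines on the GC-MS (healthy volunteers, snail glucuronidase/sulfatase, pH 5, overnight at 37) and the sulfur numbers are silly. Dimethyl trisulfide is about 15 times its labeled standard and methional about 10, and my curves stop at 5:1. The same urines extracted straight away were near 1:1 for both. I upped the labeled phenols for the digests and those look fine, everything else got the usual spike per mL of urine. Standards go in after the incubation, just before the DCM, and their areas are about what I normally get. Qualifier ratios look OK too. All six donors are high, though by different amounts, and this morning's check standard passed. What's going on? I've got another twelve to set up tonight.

Most likely the rise is real and your digests are underspiked. Snail enzyme treatment can raise both compounds tenfold or more, even though neither has an obvious conjugation site, so they need extra label just as the phenols do. Your checks argue against an instrument or pipetting fault.

Tonight, go ahead with a separate digest mix containing 15 times your usual labeled trisulfide and 10 times the methional, still added after incubation. Extract a portion of each urine straight away with the usual spike, and freeze a spare, since donors vary enough that some may need rerunning.

Alongside, run two previous urines with enzyme, without enzyme, and sterile-filtered with enzyme, plus an enzyme-in-buffer blank, all at pH 5 and 37 °C. I'd expect the rise to need enzyme, in which case subtract any blank contribution. Warmth, air and bacteria are less likely causes. If urine rises alone, try two to four hours in the dark under nitrogen, checking that the phenols still plateau. If filtering helps, filter routinely. The fallback is to report both sulfur compounds from immediate extracts only.

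Report the increases as released or formed by treatment, and don't call the results glucuronides or totals. The precursors are unknown, and side reactions may contribute.

Your existing six are estimates for now. Diluting the extracts won't change the ratios, so extend the curves past your highest ratio, to at least 20:1, and check that the native peaks aren't saturating. Otherwise, redigest with the new spike.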